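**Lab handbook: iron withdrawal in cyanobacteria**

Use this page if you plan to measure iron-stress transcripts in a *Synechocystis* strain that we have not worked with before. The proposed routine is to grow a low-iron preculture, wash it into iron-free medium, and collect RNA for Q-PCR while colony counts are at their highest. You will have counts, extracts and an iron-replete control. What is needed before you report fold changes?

1. **Keep counting after the final harvest.** Some *Haemophilus influenzae* strains, seeded in low heme and starved of iron and heme, give erratic RNA at peak counts before declining, sometimes only modestly. In cyanobacteria, treat this as a possibility to check. Half-hourly counts for at least 40 more minutes suit *Haemophilus*, so extend that to a generation or more for these slower cells.

2. **Examine earlier RNA if counts fall at all.** Colonies don't measure RNA quality. Compare yields and a reference-normalized iron-stress transcript across three independent cultures, against replete controls.

3. **Measure spike-in recovery.** Sparse samples may extract unevenly. If recovery varies, improve the extraction or increase the input first.

4. **Try a richer preculture if scatter remains.** Raising seed heme from 0.1 to 2 μg/ml corrects sensitive *H. influenzae*. Extra preculture iron is only the analogous thing to try here, and it may blunt the response.

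5. **Decide from the RNA.** Report results from the leanest preculture that gives consistent yields and clear regulation, even if its counts dip later.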